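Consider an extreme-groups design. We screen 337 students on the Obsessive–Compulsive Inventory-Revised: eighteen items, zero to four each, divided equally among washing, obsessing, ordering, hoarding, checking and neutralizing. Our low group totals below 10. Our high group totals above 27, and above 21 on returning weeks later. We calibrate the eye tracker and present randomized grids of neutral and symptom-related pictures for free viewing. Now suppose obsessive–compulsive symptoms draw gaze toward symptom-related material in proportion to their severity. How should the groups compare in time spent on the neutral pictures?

The comparison depends first on whether the groups really differ in severity. Hoarding is now classified separately, so its items could in principle misplace people. However, three items contribute at most 12 points. A high scorer has at least 28 at screening, leaving at least 16 from other symptoms, and at least 22 on return, leaving at least 10. A low scorer has at most 9 altogether. Even in the worst case the groups do not overlap on the remaining items, and the typical gap will be much wider.

The next question is whether extra looking at symptom pictures must cost the neutral ones anything. Viewing time is finite, and picture fixations ordinarily occupy most of it. Saccades, blinks and glances at blank space leave only a small, fairly inflexible reserve, so any substantial gain for one picture type comes mainly from the other.

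The high group should therefore spend less time on neutral pictures than the low group, by roughly the extra time it spends on symptom-related pictures. That reduction is the mirror image of the same attentional bias.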